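To join a sugar to an alcohol through phosphate, chemists usually run the coupling in pyridine. But the solvent is so plentiful that it attacks reactive sugars itself, diverting them into an unwanted salt. Lutidine, a more hindered relative, is used to discourage that attack.

Now consider microbiologists who hold Bacillus cultures mildly acidic with concentrated MES buffer. Lipopeptide output can fall, possibly through MES or an impurity, and the acidity gets the blame. In both cases, something supplied in quantity to provide the conditions changes the outcome.

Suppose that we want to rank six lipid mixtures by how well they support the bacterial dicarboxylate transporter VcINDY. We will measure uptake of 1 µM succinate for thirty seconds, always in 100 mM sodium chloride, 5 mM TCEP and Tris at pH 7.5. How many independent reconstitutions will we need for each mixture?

Again one supporting ingredient dwarfs the reactant, so its slightest side activity could dominate. Our pyridine is the reductant TCEP, which carries three carboxylates and probably binds where succinate does. The lipids, like the acidity in those flasks, would take the blame. All six would read near background, however many replicates we ran.

And don't count on bulk to protect you as it does with lutidine. Large as it is, TCEP at 5 mM shuts down this transporter. Drop to 0.5 mM or use 5 mM β-mercaptoethanol, neither of which inhibits. Run a pilot alongside reductant-free and protein-free controls at equal pH and salt, and calculate your replicate number from the scatter between reconstitutions in that corrected buffer.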